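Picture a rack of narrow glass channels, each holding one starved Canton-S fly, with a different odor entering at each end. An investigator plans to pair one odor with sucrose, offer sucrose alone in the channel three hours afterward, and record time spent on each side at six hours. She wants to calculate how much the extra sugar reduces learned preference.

Each fly yields P = (time in rewarded odor − time in other odor)/total time. Averaging across opposite reward assignments removes odor bias and leaves the learned preference, M. If sugar removes a fraction f, treated flies average M(1 − f). Provided controls remember, f = 1 − (sucrose mean/control mean).

That fraction depends on where feeding occurs. For hungry Canton-S groups, sucrose in odor-free agar vials removes some or all learned approach, while sucrose in T-maze tubes does not. Should channels behave like the tubes, she would find f near zero and wrongly infer resistance.

She should therefore estimate f in both channels and agar vials. At three hours, separate sets of flies get five minutes of dried sucrose or plain paper in each container, with no odor, then sugar-free agar until testing.

A student asks, "What's special about the vial, and would knowing change the plan?"

The cause is unresolved. A change from the training setting doesn't explain it, since vials also work after training in vials. The comparison holds whatever the cause, because it measures each container directly. If neither lowers preference, she should check starvation, feeding and stray odors. She should use channels if both work, and vials if only vials do.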